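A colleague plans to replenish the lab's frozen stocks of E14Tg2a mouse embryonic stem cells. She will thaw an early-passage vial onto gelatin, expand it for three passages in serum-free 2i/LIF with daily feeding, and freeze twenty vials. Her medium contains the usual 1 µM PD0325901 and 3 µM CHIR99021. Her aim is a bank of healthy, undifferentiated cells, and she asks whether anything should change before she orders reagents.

The medium is right for this job. Standard 2i does deserve scrutiny when someone calls a slow response ERK-independent because it survives there. CHIR99021 raises phosphorylated ERK, which comes back in these cells from around 8 hours after feeding. That kind of question calls for 1 µM PD0325901 alone in serum/LIF and, since experience differs from one laboratory to another, a blot of one's own cells early and late in the feeding interval.

Her aim, however, is to bank undifferentiated cells. 2i/LIF does that well on a daily feeding schedule, and nothing she intends to conclude requires ERK to be silent. She can follow the ordinary procedure.

1. Thaw the vial quickly, dilute it into warm medium, and spin the cells down to remove the cryoprotectant. Plate them on gelatin in 2i/LIF.
2. Change the medium daily, and look for compact, domed colonies with few flattened cells around them.
3. Passage every two to three days, before colonies grow large or merge. Wash gently, because cells in this medium attach loosely.
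4. Test the expanded culture for mycoplasma before it becomes everyone's stock.
5. Harvest actively growing cells, count them, and resuspend them in the lab's usual freezing medium containing 10% DMSO.
6. Label each vial with the line, passage number, medium and date. Cool the vials at about 1 °C per minute to −80 °C, and then transfer them to liquid nitrogen storage.
7. Thaw one vial to confirm good recovery, normal colony shape and expression of a pluripotency marker such as OCT4.

Dropping CHIR99021 would remove part of what supports self-renewal in her serum-free medium, and a signaling time course would not change how she banks the cells. She should order the usual reagents and expand them in standard 2i/LIF.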